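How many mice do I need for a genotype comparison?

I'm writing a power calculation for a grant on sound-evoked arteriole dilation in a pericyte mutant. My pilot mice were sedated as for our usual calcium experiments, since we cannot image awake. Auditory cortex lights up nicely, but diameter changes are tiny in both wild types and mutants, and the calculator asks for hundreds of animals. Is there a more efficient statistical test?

**Best answer:** Check your sedative before trusting that effect size. Chlorprothixene can all but erase arteriolar dilation while sparing wide-field calcium responses, leaving little genotype difference for any test to detect. If you used it, repeat the pilot on about 1% isoflurane alone, staying below roughly 1.5%, above which blunting is reported. Dilation should persist or grow but peak later, so extend your search window. Evidence is limited and mixed across labs, so confirm that wild-type responses clearly beat silent trials. Then calculate sample size from the new means and variances.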